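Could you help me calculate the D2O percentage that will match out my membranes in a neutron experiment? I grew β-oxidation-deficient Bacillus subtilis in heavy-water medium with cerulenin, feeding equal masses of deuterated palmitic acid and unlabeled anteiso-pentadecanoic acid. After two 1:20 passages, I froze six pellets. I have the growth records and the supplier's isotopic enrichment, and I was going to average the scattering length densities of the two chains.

Give up one pellet for GC/MS of its fatty acid methyl esters before calculating anything. Your average assumes that only the supplements are present, in the ratio you fed. Cells choose their own ratio, and yours may hold far more native material than the 0.25% that dilution implies, because that figure allows for no new synthesis.

Quantify every chain, including iso-branched species and anteiso-17:0, and read its deuteration from the spectrum. For the chain region, calculate Σ(x·b)/Σ(x·v), where x is measured mole fraction, b is scattering length and v is chain volume. Match your solvent to that value.

If the native content is unacceptable, regrow with fresh, titrated cerulenin and budget five to eight passages. That estimate has little evidence behind it, so analyze each passage and finish only when you meet your tolerance. Confirm throughout that a parallel drug-treated culture cannot grow without supplements, and base the final match on the new harvest.

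Until they are analyzed, describe your pellets as twice passaged, with unknown native fatty acid content.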